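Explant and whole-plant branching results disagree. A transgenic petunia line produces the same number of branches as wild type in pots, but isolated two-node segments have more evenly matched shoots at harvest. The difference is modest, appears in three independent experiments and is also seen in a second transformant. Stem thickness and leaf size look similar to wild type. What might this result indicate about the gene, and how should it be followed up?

The transgene probably weakens competition between buds slightly, without changing how many eventually grow. The results needn't conflict, since branch counts miss relative growth, and roots and other shoots may mask a local effect. The second transformant makes an insertion artefact unlikely.

I'd first measure both shoots daily on 20 to 30 explants per line, alongside null segregants, including explants with either bud removed. Weaker competition predicts both shoots growing at the same time, with a smaller growth penalty from having a neighbour. If lone buds differ just as much, or the leader simply stops earlier and lets the other catch up, suspect altered timing or elongation.

In pots, measure branch lengths by node, then try decapitation or low nitrogen to expose a difference. If competition holds up, test stem auxin transport and GR24 sensitivity, and use a knockout to establish the gene's normal role.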